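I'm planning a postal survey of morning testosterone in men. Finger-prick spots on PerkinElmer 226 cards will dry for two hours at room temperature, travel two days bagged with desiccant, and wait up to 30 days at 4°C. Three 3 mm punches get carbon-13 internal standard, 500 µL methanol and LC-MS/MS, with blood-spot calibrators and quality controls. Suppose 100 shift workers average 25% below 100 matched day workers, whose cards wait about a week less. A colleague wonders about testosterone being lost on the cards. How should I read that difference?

Let's ask how much loss we would need. Both groups share the drying and posting, so losses there should largely cancel. The difference is one extra week at 4°C, which would have to destroy or trap a quarter of the testosterone. At that rate, a 30-day card would have lost roughly 70%. Testosterone is a robust steroid in dry, cold blood spots, so we would expect a few percent at most over that week. The internal standard cannot correct for analyte left trapped in the paper, but methanol extracts it well, and such a steep change in recovery is implausible.

We might also wonder about haematocrit, which affects both punch volume and plasma content. Explaining 25% would take a very large systematic difference, which is unlikely between matched working men.

Timing matters more for interpretation. Testosterone rises during sleep and falls after waking, so a morning sample after a night shift can be appreciably lower than one taken on rising.

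We should read the result as a real difference of about 25% in morning testosterone, with card storage contributing little. Recording sleep and sampling times, or sampling shortly after each man's main sleep, will help us tell a shifted rhythm from a sustained reduction.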